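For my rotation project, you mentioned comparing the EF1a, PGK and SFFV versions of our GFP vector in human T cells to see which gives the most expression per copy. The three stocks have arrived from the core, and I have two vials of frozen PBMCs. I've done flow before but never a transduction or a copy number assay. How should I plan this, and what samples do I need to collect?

Transduce with a dilution series of each vector, then compare GFP and copy number in cultures that are about 10 to 25% positive. Most positive cells there carry one copy, which makes the comparison fair. Use one vial for a pilot and keep the other for the repeat, ideally from a different donor. Get biosafety sign-off first, and ask the core for titres and confirmation that the backbones match.

- On day 0, thaw the PBMCs, isolate T cells by negative selection and activate at 1 million per mL with CD3/CD28 beads at 1:1. Use RPMI with 10% serum and 50 to 100 IU/mL IL-2.
- On day 1, plate 100,000 cells per well in a 96-well plate. Add each vector in duplicate at MOIs of about 0.3, 1, 3 and 10, keeping untransduced wells too. Freeze leftover vector in single-use aliquots, since refreezing costs titre.
- On day 3 or 4, remove the beads and check GFP. Keep cells at 0.5 to 1 million per mL, feeding every two days.
- On day 10 to 14, once unintegrated DNA has diluted out, split each well between flow and a washed, frozen pellet of 0.5 to 1 million cells for DNA.

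For flow, include a viability dye, CD4 and CD8, and keep the settings identical, checking that the brightest sample is on scale. Record percent positive and the median GFP of positive cells.

For copy number, run triplicate qPCRs on about 50 ng DNA for GFP and RPP30, with standard curves and untransduced and water controls. Copies per cell equals twice GFP divided by RPP30. If the core offers ddPCR, it saves you the curves.

Divide the background-subtracted mean GFP of all live cells by copies per cell to get expression per copy. This also accounts for dim PGK cells that miss your positive gate. Harvest all three vectors on the same day, because promoter output changes as activation fades.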